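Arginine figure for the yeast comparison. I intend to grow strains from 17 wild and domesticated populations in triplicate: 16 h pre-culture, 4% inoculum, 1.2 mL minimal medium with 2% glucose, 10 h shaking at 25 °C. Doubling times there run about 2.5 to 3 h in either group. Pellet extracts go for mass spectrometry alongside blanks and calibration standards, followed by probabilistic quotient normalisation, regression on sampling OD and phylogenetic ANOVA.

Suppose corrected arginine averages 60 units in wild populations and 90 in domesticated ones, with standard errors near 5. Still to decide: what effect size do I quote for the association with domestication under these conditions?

If the arginine difference proved misleading despite clean blanks and calibration, the likeliest hidden step would be the fixed harvest time. Those controls test the measurement, but cannot show whether one group was still growing exponentially while the other was running out of glucose and reorganising its amino acid pools. Regression on OD would correct such an abrupt transition imperfectly.

Ten hours at the stated rates allows about 3.3 to 4 doublings, or a 10- to 16-fold increase. After a 25-fold dilution, cultures would reach roughly 40 to 65% of the pre-culture density, and less with any lag. They should therefore still be growing on glucose. To create a 50% difference, growth stage would have to differ systematically between groups, strongly affect arginine and escape the OD correction. Both groups have the same range of doubling times, so this is unlikely. Variation in lag or inoculum density should mostly add scatter, part of which the regression removes.

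The effect to quote is therefore 30 units, or 1.5-fold: corrected arginine is 50% higher in domesticated populations under these conditions. Treating the two standard errors as independent and population-level gives a standard error of about 7 for the difference, and a rough 95% interval of 15 to 45 units. The final interval and P value should come from the phylogenetic model, since shared ancestry may widen the uncertainty.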